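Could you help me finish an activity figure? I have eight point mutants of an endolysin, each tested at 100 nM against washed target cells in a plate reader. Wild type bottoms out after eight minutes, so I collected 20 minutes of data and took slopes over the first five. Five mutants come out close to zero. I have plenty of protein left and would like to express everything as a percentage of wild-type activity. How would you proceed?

I would repeat the plate for at least three hours before calculating anything. Your window suits wild type, but a mutant can show almost nothing for an hour or more and then lyse quickly. Some of those five may ultimately kill just as well.

Keep everything at 100 nM, begin near OD 0.6, read each minute and shake briefly every five. Sample faster early on to capture wild type. Add enzyme-free wells and, if your enzyme depends on cysteine, a parallel set with 10 mM DTT. Three hours is only a thinly tested guide, so keep going until the curves settle.

Once you have corrected for control decay, fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 is the top, A2 the bottom, t0 the midpoint and τ the width. Give your figure two panels, one for lag, t0 − 2τ, and one for maximal rate, (A1 − A2)/(4τ). If wild type drops immediately, use its steepest slope and call its lag unresolved.

Check against raw traces and viable counts at one and three hours, with matched controls. Label anything still flat "no lysis within three hours at 100 nM."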